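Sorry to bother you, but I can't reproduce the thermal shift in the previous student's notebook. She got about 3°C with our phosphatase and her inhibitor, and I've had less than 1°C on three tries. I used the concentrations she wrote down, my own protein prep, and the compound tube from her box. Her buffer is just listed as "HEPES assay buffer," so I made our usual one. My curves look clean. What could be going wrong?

My first suspect is the old compound tube, since stored inhibitors can degrade or precipitate. Warm it to room temperature, vortex and look for solids, then make a fresh stock from powder if you can. LC-MS will show whether the old material is intact.

There are two other good candidates.

- Your buffer may differ from hers. Phosphate carried over from purification competes with many active-site inhibitors, so desalt if you used any. Cysteine phosphatases also need fresh reductant, and metal-dependent ones need their metal. Her thesis or a quick email may give you the recipe.
- Your protein may differ in construct, oxidation or metal loading, and still melt cleanly. Compare your Tm without inhibitor to hers, because a gap of more than a degree or two points toward protein or buffer.

Next, run one plate with old and fresh compound at 0, 1, 3 and 10 times her concentration, in triplicate with matched DMSO. Include a known inhibitor, and her protein if any survives. If only fresh compound works, it was the tube. If the known inhibitor also fails, look at protein and buffer.

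Should the shift stay small, test inhibition with pNPP or DiFMUP and take both results to your supervisor. Three consistent tries suggest a real difference in materials, so it was well worth asking.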